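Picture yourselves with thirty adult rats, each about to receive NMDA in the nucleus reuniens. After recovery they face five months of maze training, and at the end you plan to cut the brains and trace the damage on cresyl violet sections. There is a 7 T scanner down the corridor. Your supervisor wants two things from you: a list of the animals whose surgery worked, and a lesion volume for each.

You can draft that list on the day of surgery. Scan one hour after infusion, because at 7 T the bright T2 signal is already clear and at its largest. Vehicle leaves barely a trace beside the needle track. Wait a week and the signal is faint; wait two and it has gone.

Run T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices. Check the needle tip, outline the bright region, and multiply the summed areas by slice spacing. Little or no signal means probable failure. Match your first scans, vehicle controls included, to histology to set a cutoff, then exclude failures before training.

Please don't report that number as lesion volume. You are seeing oedema about five times the size of the eventual damage, and the ratio varies so much between rats that dividing by five won't rescue you.

Now change your stain. Cresyl violet also colours glia, which blur the border. At low magnification you will capture about half the lesion, and less after months of survival, probably because gliosis recedes. NeuN shows where neurons are missing.

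Block free-floating 40 µm sections and incubate in mouse anti-NeuN at 1:2000 for 18 hours at room temperature. Follow with biotinylated secondary at 1:500 for one hour, avidin-biotin peroxidase and diaminobenzidine. Starting at random, trace the neuron-free zone, gliosis included, on every fourth section. Multiply summed area by 0.16 mm, and sample more densely if the Gundersen-Jensen coefficient of error exceeds 7%.

If you compare stains, measure an undamaged structure in both to check shrinkage. If tissue has collapsed, compare spared volume with shams. If you only have cresyl violet, verify borders at high magnification.

Finally, the evidence is narrow and other labs' results are mixed. Pilot this yourselves, and recalibrate whenever the scanner, dose or target changes.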